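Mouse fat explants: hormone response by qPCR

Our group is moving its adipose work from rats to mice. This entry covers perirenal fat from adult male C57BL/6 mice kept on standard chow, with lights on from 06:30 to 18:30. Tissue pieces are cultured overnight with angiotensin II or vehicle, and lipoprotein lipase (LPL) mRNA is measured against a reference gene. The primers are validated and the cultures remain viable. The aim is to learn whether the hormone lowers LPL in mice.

1. Book the main collection for 12:30, six hours after lights-on, or zeitgeber time 6 (ZT6). This choice matters most, because a routine early dissection could hide a real effect. In fed male rats, perirenal fat responds when taken at ZT6 or ZT12, but not detectably at ZT0 or mid-dark. Responsiveness follows the abundance of the signal relay phospholipase C β4 (PLCβ4).

2. Pilot ZT0 against ZT6 before committing more animals. The rat evidence is sparse and may not transfer to mice, so 12:30 is provisional. If neither time works, add ZT12 and ZT18.

3. Provide chow and water right up to euthanasia, including during transport. In rats, fasting lowers PLCβ4 and can erase the response at an otherwise good hour. Feeding does not, however, make an early harvest safe.

4. Dissect promptly and log each time. Queue extra mice just after the target hour, since moving earlier approaches a potentially unresponsive period. Freeze a piece from each for protein analysis.

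5. Divide each mouse's fat between vehicle and hormone without mixing depots. Depots can respond in opposite directions, and angiotensin II raises LPL in rat inguinal fat.

6. Include 1 µM angiotensin II for 12-24 hours as a reference, although this is far above blood levels. Hold preincubation constant, because it is unknown how long tissue retains the influence of its collection time.

7. Calculate ΔCt as LPL Ct minus reference Ct, and each mouse's ΔΔCt as treated minus vehicle ΔCt. Fold change is 2^(−ΔΔCt). Test ΔΔCt directly between times, since significance in only one group does not show that the groups differ. Use its spread to size the main experiment.

8. If LPL does not fall, review the time log, food access and PLCβ4 protein before reporting a species difference. Try 10-100 nM phorbol myristate acetate, which bypasses PLCβ4 and should lower LPL if the same downstream pathway operates.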